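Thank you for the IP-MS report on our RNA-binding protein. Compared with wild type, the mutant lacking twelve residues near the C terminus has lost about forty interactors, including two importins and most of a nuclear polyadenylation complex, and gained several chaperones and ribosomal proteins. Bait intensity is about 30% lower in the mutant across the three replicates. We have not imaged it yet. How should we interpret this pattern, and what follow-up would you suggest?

The likeliest explanation is that the deletion removes a nuclear localization signal. Losing the importins fits a failure of recognition, and a protein stranded in the cytoplasm would miss the polyadenylation complex and encounter more ribosomes. I would not yet treat those forty proteins as contacts of the twelve residues.

Partial misfolding is the next possibility, given the chaperones, followed by loss of a true binding motif or of RNA binding. The 30% drop in bait is too small to explain wholesale losses, but normalize to bait and check that the missing proteins were well above the detection limit in wild type.

Please image both proteins first, and check the deleted stretch for basic residues. If the mutant is cytoplasmic, add an SV40 NLS, confirm nuclear entry, and blot IPs for two or three polyadenylation subunits before repeating the MS. Partners still missing may need the segment itself. Those that return may have been lost through location, but SV40 NLS might also mimic a basic binding patch, even from the opposite end. If the stretch contains a monopartite K(K/R)X(K/R) signal, change only X, which matters least to importin, to alanine and to a milder residue, with no added NLS. A mutant that stays nuclear but loses partners implicates the motif beyond import, whereas retained binding leaves the basic residues untested. Confirm key partners using purified proteins without SV40 NLS.

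If the deletion mutant is already nuclear, or relocation fails to restore binding, compare soluble and pellet fractions for aggregation, then scan the segment with three-residue alanine blocks. Run the IPs with and without RNase, since many partners of an RNA-binding protein simply share its transcripts.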